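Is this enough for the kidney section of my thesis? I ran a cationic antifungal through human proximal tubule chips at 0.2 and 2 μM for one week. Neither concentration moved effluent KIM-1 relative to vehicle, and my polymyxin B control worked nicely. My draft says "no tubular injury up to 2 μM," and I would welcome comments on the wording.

For now, write "KIM-1 release did not increase at the nominal concentrations, and injury remains undetermined." Your control cannot validate a negative for a different drug. Cells could be dying at 0.2 μM with KIM-1 still flat at 2 μM, though how commonly that occurs is unknown.

To find out, do live/dead and nuclear staining inside the chips for both doses and both controls. Score at least three random regions per tubule as 100 × (nuclei − dead cells) / nuclei. Check inlet, effluent and lysates for drug and metabolites by LC–MS/MS, because lipophilic cations stick to plastic. If viability holds and exposure is confirmed, you can claim no detectable injury.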